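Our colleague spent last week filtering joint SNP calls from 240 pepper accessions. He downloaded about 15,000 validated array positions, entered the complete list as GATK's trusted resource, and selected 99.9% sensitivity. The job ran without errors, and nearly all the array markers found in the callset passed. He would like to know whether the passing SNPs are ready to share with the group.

The run should be repeated with a screened resource. Nearly all the markers passed because the sensitivity setting requires it. Array validation says nothing about how well his reads cover those positions, and any with poor mapping or strand bias became examples for the recalibration model to follow. The cutoff then had to fall far enough to keep almost all of them, which can admit similar artifacts throughout the genome.

He should take the marker records from his raw calls and delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3, after checking the limits against his distributions. The survivors should replace the original list as both training and truth, with a prior of about 13. Leaving the old list as truth would preserve the cutoff problem. He can then recalibrate the unfiltered calls at 99.9%.

The improvement is not well established across crops. To check it, he should compare both runs with hard filtering, omit SNPs shared by all three, and see which remainder best matches the clusters and linkage disequilibrium decay of high-quality calls from his deepest samples.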